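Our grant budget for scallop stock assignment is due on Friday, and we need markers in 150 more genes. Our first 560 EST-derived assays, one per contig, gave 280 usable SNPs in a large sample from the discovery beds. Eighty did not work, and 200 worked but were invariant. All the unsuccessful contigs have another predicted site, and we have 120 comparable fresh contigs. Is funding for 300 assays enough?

Applying your 50% yield throughout probably underfunds the project. Invariant contigs tend to disappoint again, apparently because their predictions share misleading reads, while failed contigs do about as well as fresh ones.

Use the 120 fresh and 80 failed contigs first, avoiding previous oligo sites, for about 100 markers. The remaining 50 must come from invariant contigs, at roughly three assays each. Request about 350 assays, plus a contingency. These rates are only loosely established, so check each group's yield in a pilot before spending everything.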